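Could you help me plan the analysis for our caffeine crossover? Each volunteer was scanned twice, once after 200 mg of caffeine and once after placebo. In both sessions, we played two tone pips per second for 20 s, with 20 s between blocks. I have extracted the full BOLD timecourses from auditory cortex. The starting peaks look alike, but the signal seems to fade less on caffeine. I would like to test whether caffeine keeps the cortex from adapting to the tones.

Look at what happens after the tones stop. Every pip leaves a delayed undershoot, and these build up beneath the plateau. If caffeine, which acts on vessels as well as neurons, weakens that undershoot, the signal will fade less with adaptation unchanged. Neither pairing sessions nor normalizing to the peak removes this.

Convert each session to percent change from the four seconds before onset, confirming recovery by then. Average the transient (4–6 s), sustained (12–20 s) and offset (26–30 s) windows, checking their placement with both conditions pooled.

Next, calculate caffeine-minus-placebo differences for each volunteer and fit Δsustained ~ Δtransient + Δoffset, leaving the predictors uncentered. The intercept estimates the plateau change when onset and offset are unchanged. A clearly positive intercept makes reduced adaptation more credible, provided some volunteers have differences near zero. If it vanishes, the question stays open, since caffeine could affect adaptation and undershoot together.

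The evidence behind this approach is modest, so add a qualitative check. Convolve a positive-then-negative event with a gamma filter peaking at 5 s and with your pip train. Vary only the negative amplitude to match each condition's offset, and see whether your gap emerges.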